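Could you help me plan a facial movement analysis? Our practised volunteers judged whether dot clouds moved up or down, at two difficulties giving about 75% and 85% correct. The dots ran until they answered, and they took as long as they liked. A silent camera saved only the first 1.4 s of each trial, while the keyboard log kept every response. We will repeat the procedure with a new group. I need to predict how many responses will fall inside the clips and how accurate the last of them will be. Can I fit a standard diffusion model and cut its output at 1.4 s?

Yes, that matches how your data arise.

Cutting the output becomes misleading when participants face a response window they can learn. Even if overrunning costs nothing, they may ask less of the evidence with each passing moment, so omissions nearly vanish and accuracy tapers to about chance at every difficulty. Your dots continued until the keypress, and nothing your volunteers experienced changed at 1.4 s. The clip length only determines which responses were filmed.

I would proceed as follows.

1. Start from the complete keyboard log. For each person and difficulty, calculate the fraction of responses later than 1.4 s. These are valid answers, so keep them in the fit.

2. Fit a fixed-bound diffusion model to each person. Include one drift rate per difficulty, drift variability, boundary separation and nondecision time.

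3. Compare predicted and observed RT quantiles for correct and wrong answers. Also inspect slow-trial accuracy and the fraction beyond 1.4 s, because sparse late trials have little influence on the likelihood.

4. Simulate 100,000 trials per person and difficulty. The expected filmed fraction is the number with RT ≤ 1.4 s divided by the total.

5. Calculate accuracy among simulated responses in the interval you care about, such as 1.3 to 1.4 s. It may well remain above chance, with the easier condition still ahead. That needs no correction.

6. Divide the number of filmed responses you need by the filmed fraction to set the session length. Use the spread across your current volunteers to allow for slower newcomers.

Reports vary on when people hold their evidence requirement steady, so let step 3 be your check. You have responses on both sides of 1.4 s and can see directly whether the model tracks accuracy through that point. Revisit the plan if the new procedure ever ends the trial when the clip ends, since participants would then have a limit to learn.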